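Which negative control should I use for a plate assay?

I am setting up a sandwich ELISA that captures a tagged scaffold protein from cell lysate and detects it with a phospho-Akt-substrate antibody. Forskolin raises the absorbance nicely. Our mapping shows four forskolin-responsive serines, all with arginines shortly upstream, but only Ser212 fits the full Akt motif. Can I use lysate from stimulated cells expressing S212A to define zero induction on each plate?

Best answer: Expect S212A to keep responding. In a well, just as on a membrane, this antibody can bind PKA-type sites lacking the −5 arginine, so your other three serines may contribute. Using that mutant as zero could subtract real signal.

Assay wild type, each single mutant and combinations, with and without forskolin. Normalize to total captured scaffold, then divide each mutant's stimulated-minus-basal value by the wild-type difference. Keep adding substitutions until induction reaches background, and use that construct as your control. It may take all four.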